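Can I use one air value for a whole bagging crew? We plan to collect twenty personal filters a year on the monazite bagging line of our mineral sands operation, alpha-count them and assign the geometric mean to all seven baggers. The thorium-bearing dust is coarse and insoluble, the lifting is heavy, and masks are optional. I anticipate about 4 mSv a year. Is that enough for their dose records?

At that dose, no. In workers like yours, bioassay can imply several times the intake assigned from group air sampling.

Switch to the arithmetic mean, because the geometric mean understates cumulative intake. Sample the dustiest baggers repeatedly, and review the grouping if its geometric standard deviation reaches 2.5. Correct for alpha self-absorption and use 1.7 m³/h. These cheap changes may still leave a gap.

Now predict urinary thorium from the corrected records. If it is measurable, send two or three 24-hour urines from about five top-exposed baggers and unexposed controls for ICP-MS. Intake in Bq/day is excretion above background divided by the ICRP prediction for 1 Bq/day over their time on the job.

Model Type S absorption, 10 µm dust and nose breathing first. Then try 5 and 15 µm, mouth breathing and other dissolution rates. The gap moves with these choices, and the comparison won't identify the true intake.

Agreement calls for occasional rechecks. Lower urine estimates call for examining mask use and solubility. Consistently higher ones mean you should tighten dust controls and investigate samplers and particle size.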